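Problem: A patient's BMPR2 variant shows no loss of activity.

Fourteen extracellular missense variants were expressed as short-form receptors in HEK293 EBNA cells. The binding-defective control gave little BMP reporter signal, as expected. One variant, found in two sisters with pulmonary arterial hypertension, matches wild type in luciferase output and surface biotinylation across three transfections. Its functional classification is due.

Possible cause: The variant may be harmless, or this production line may conceal its defect. Unusually effective folding is one untested explanation, and evidence on frequency is sparse. Binding-defective controls fail regardless of host, so they cannot reveal the problem. Knocking out endogenous BMPR2 would not remove a folding advantage.

Action: Withhold a normal call and change the cells.

1. Retest every apparent pass in endothelial cells and an unrelated non-production line, such as a liver-derived one.
2. Include wild type, empty vector, benign variants, the binding control and, where available, a mild folding mutant. Accept no normal calls from a host that passes this mutant.
3. Use subsaturating DNA, serum starvation and unstimulated wells. Match constructs, readout and timing, and measure surface receptor everywhere.
4. From transfection-corrected values, calculate (variant − empty vector)/(wild type − empty vector), using each host's controls to set thresholds.
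5. Report normal for two passes and damaging for two failures, regardless of the original result. Otherwise report host-dependent or indeterminate.

If hosts disagree, compare glycan maturation and surface-to-total ratios.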